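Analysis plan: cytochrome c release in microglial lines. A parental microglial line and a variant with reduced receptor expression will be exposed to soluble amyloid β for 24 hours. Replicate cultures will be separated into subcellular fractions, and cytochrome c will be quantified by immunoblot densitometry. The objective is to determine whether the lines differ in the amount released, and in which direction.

Release is conventionally scored as a rise in cytosolic cytochrome c, but that score omits any protein that has since left the cytosol. In mouse N13 microglia under this exposure, mitochondrial loss is roughly a third greater in wild-type cells than in a P2X7-low variant, while the wild-type cytosol contains slightly less. The mismatch is known for that pair and will be checked for in any other.

**Cultures.** Each line will be plated at 10^6 cells per 10 cm dish, with its own untreated controls. Both fractions will be measured at 24 hours, at equal cell equivalents.

**Primary outcome.** Lines will be compared by mitochondrial loss. The working calculation will be 100 × (1 − treated/untreated), applied to cytochrome c normalised to VDAC, provided treatment does not alter VDAC. It will be reported as loss, since degradation or reduced synthesis could contribute alongside release.

**Balance.** Within each line, the amount gained by the cytosol will be set against the amount lost by the mitochondria. A shortfall will show that the cytosol misses protein, but will not identify why.

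**Optional analysis of medium.** Parallel wells of 5 × 10^5 cells will be treated. Medium will be cleared at 800 × g for 10 minutes, and the supernatant spun at 10,000 × g at 4°C, initially for 30 minutes. The pellet will be lysed, supplemented with 1 µg of carbonic anhydrase as a loading standard, and blotted for a semiquantitative reading. Microvesicle export is the probable source of the N13 gap, but debris from injured cells sediments at the same speed, so a band will not prove export.

**Decision rule.** The cytosolic readout will be accepted only if gain matches loss in every line, with scatter well below the difference of interest. In all other cases, mitochondrial loss will determine the ranking.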